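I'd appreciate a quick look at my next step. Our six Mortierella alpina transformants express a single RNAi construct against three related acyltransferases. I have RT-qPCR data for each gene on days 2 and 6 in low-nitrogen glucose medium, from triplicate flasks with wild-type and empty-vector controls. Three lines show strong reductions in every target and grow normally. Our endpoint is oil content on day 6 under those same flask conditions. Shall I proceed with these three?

Yes, go ahead with them. Knockdown of a gene family can mislead when lines are chosen in one environment and tested in another, such as a living host, where silenced members may come back. Your expression data and oil measurements share a medium, growth conditions and harvest day, so your existing screen is sufficient. Grow the three lines with both controls, measure oil per gram of dry biomass and confirm each transcript from the same harvest. Credit any change to the knockdown if the independent lines agree.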